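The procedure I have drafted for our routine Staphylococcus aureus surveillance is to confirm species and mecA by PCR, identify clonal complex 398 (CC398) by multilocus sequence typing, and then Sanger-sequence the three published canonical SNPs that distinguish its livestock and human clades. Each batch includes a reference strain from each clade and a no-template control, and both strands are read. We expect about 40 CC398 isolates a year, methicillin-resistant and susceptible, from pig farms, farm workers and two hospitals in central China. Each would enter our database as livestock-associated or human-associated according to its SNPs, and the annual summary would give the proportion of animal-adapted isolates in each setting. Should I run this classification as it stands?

The procedure must both read the SNPs correctly and support the label attached to them. Species PCR and sequence typing establish that the right organisms are tested, while the reference strains, no-template control and reads of both strands cover contamination and miscalling. The bases should therefore be reliable.

Their meaning is less secure. Canonical SNPs record descent, whereas host adaptation in CC398 depends substantially on mobile elements. The livestock clade typically lost the prophage carrying the human immune-evasion gene scn and gained tet(M). Either element can move without changing any of the three SNPs. A livestock-clade strain can regain the prophage and circulate in people, and a human-clade strain can lose it and establish itself in pigs. Testing mecA does not resolve this, because resistance occurs in both clades.

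Such mismatches would matter little if they were rare and evenly spread, but neither can be assumed. Local Chinese lineages may fall outside the diversity used to define the markers, and two reference strains cannot test that. Moreover, hospitals should favour human-adapted strains and farms pig-adapted ones, whatever their ancestry, so the error could differ between the very settings being compared. With 40 isolates divided among settings, three mislabelled isolates in a group of twelve would shift its proportion by 25 percentage points.

The SNPs alone therefore cannot support a proportion of animal-adapted isolates. Two further PCRs on the existing DNA, about 80 reactions a year plus controls, would expose the most likely mismatches.

The classification should be amended before use. Record the SNP result as clade, and add scn and tet(M) PCR for every isolate. Report livestock-clade, scn-negative, tet(M)-positive isolates as having a livestock-associated profile, and the converse as human-associated. Keep discordant isolates as a separate category, with host adaptation left unassigned.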